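Two days of moth eggs leave a predatory bug with little interest in small caterpillars, even when these become its only food. Bugs kept on caterpillars throughout eat about three times as many. From my reading, the well-fed animals probably coast on their reserves.

I've also read that some primate retinal cells can answer a dim flash in darkness more strongly if they have recently seen background light, which probably eases suppression in the circuit. Restoring darkness doesn't guarantee a reset. In neither case does making the present uniform wipe out the past.

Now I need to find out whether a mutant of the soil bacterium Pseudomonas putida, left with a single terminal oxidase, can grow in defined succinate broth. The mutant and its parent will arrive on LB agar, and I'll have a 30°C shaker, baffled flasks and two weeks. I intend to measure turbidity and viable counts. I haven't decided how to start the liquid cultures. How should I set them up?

These bacteria will also enter the test from somewhere else, and may bring its effects along. Rich agar lines up with the eggs or the light, and defined broth with the caterpillars or the flash. If the mutant stalls, I might blame its oxidase for something caused by its last plate. Unlike the retina, though, my cells have no unexposed starting state to measure first. They must grow on something, so I need to compare histories.

There is a closer precedent. Bordetella bronchiseptica retaining only the oxidase Cta1 fails in defined Stainer-Scholte broth when taken from blood agar, yet grows much like wild type after passage on a solid version of that broth. The cause is unknown, so for Pseudomonas this is only a suspicion.

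I'll set my succinate medium with 1.5% agar, restreak both strains on it and on LB, and inoculate three broths from each at equal density. Mutant growth only from succinate agar would implicate history, while failure from both would suggest a real defect in this broth. If the mutant recovers, I'll sequence that culture against the starting stock to check for suppressors.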